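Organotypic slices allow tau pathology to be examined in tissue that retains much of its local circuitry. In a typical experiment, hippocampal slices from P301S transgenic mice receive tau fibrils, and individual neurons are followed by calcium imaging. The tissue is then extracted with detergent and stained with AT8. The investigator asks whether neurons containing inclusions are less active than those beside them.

Neighbours must first be compared with neurons in unseeded P301S slices, because extraction can conceal widespread seed-induced staining and make affected cells appear normal. Evidence from cultured neurons is limited and findings vary, so test staining and function locally. Begin by staining seeded and unseeded slices without extraction. If AT8 separates them, classify unextracted tissue, counting diffuse or punctate signal above baseline without inclusions as early pathology. However, even unseeded slices can contain diffuse phospho-tau. If AT8 is high in both, score inclusions with MC1, pFTAA or extraction, without an early category.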